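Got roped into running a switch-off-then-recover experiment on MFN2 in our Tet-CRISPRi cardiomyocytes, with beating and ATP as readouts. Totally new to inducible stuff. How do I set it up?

I'd start with about seven days of doxycycline followed by two weeks of washout, and pilot that timing before collecting functional data. I'm assuming iPSC-derived cardiomyocytes with Tet-On dCas9-KRAB, where adding dox represses MFN2 and removing it lets expression return.

For the pilot, try 0, 0.1, 0.5, 1 and 2 µg/mL dox, and choose the lowest dose giving roughly 80% mRNA knockdown. Check dCas9 induction in the differentiated cells, because Tet promoters often silence during differentiation.

- Start with steadily beating cultures, around day 30, and allow a week after replating. Any serum should be Tet-tested.
- Run never-induced, continuously induced and washout groups, ideally with two MFN2 guides. Put a non-targeting guide through the same schedule, since dox itself can impair mitochondrial translation.
- Replace dox every 48 hours, using frozen aliquots protected from light.
- To wash out, rinse gently three times with warm medium, then change it again the next day.
- Collect sister wells for qPCR and blots on days 0, 4 and 7, then 3, 7 and 14 days after washout. Protein lags behind mRNA, so let the blot decide when each phase ends.

Dox may hurt MFN2-depleted cells more than controls, so recovery after washout could partly be relief from the drug. To attribute it to MFN2, keep extra wells on dox and compare guide-resistant MFN2 cDNA, delivered on day 7 and titrated to near-normal levels, with empty vector. Evidence for this sensitivity is mixed, so check it using MFN2 siRNA in parental cells with and without dox.

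For beating, record 20 to 30 second videos at 37°C, at a consistent time after feeding, and analyse them with MUSCLEMOTION. For ATP, use CellTiter-Glo on separate plates, normalised to cell counts in parallel wells. Aim for four to six wells per condition across three differentiations, with age-matched controls because the cells keep maturing.

Glycolysis can hide an ATP defect, so if knockdown is good but ATP is unchanged, try glucose-free galactose medium or Seahorse respirometry. If MFN2 stays low after washout, lower the dox dose and extend recovery. If dCas9 has silenced, try another clone or use siRNA and let it wear off.

Plate spare wells at the start, as beating monolayers tend to peel over three weeks.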